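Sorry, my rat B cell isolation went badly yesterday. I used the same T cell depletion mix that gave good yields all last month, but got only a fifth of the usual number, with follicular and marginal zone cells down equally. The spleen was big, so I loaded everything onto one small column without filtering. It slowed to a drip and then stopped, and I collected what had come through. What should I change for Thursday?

The column almost certainly clogged, leaving most of your B cells trapped inside. A big, unfiltered spleen brings both clumps and too many labelled cells for a small column. Equal loss of follicular and marginal zone cells fits a physical blockage, so I'd keep the same depletion mix.

For Thursday:

1. Make a clean suspension. Mash through a 70 µm strainer, lyse the red cells, and use cold, degassed PBS with 0.5% BSA and 2 mM EDTA. If it is stringy, treat with DNase I at about 100 µg/mL for 10 minutes in EDTA-free medium first.
2. Count before labelling, and scale the antibodies and beads to that number. A large rat spleen can contain several hundred million cells, so process only what you need, with a margin.
3. Use a larger column or split the sample. If yours are Miltenyi, an MS holds about 10 million labelled cells, and an LS or LD about 100 million. Assume up to half the cells will be labelled, and stay comfortably below the limit.
4. Filter through 30 to 40 µm mesh immediately before loading, since clumps form again during spins. Pre-rinse the column and load at no more than about 100 million cells per mL, avoiding bubbles.
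5. Collect the flow-through and all the recommended washes, which contain a good share of your B cells.

Have a spare column ready. If flow stalls, pipette off the liquid above the bed, then take the column off the magnet and plunge buffer through into a separate tube. Filter both and rerun them on fresh columns.

Keep every fraction until you have counted it and stained a little for CD45RA and CD3. If the column runs freely but yield is still low, few B cells in the input points to the spleen or its preparation. Many in the retained fraction suggests nonspecific binding, so check viability and titrate the mix down.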